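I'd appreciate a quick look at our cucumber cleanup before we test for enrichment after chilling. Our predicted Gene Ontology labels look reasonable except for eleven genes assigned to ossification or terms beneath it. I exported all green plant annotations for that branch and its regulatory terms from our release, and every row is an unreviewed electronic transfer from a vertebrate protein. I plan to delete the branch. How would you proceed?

Go ahead and delete it. Branch removal is risky when plant curators have used a term that falls under, or regulates, an animal process. In those cases it wipes out experimentally established functions, and you would want an allowed list grown upward from plant-wide evidence.

Your export answers that concern. It covers the whole clade, includes descendants and regulators, and contains only electronic transfers. There is no curated plant annotation to lose, and cucumbers do not form bone.

Using the same release, list the identifiers in the branch and strip those assignments from the complete annotation table, so that the chilling-responsive genes and the background are handled alike. Do this before propagating labels to parent terms. Leave the eleven genes in the analysis with their other labels, and archive the removed rows with your export. Then run your usual enrichment test with false discovery rate correction.

Should you later want to cut another branch, repeat the export for it, since this one speaks only for ossification.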